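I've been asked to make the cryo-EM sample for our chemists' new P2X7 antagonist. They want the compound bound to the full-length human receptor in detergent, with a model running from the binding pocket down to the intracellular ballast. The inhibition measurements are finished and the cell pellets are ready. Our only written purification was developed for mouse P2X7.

Seeing the pocket won't tell me that the whole receptor is in good shape. At the mouse recipe's 8 mM cholesteryl hemisuccinate (CHS), human P2X7 can give clear extracellular and transmembrane density while its cytoplasmic portion disappears from the map. It needs more sterol, so I'll extract with about 17 mM CHS in 40 mM dodecyl maltoside, weighing the two out myself. The evidence for that amount is only qualitative. I'll check what fraction of particles falls into a complete 3D class before promising the chemists a full model.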